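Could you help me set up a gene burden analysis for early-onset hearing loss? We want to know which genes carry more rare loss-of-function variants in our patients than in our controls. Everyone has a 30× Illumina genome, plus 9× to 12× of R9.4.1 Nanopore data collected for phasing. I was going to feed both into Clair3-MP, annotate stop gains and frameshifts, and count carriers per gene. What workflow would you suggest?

The natural first move is the one you describe, giving the caller everything. With your coverage, that could produce around threefold more errors, even if the model learned from the same mix. A handful of Nanopore reads will offer contradictory indel alleles in repetitive stretches and weaken clear Illumina genotypes. Indels suffer most, so your frameshift carrier counts would be especially unreliable.

I would proceed as follows.

1. Make Illumina-only calls your default for patients and controls, and keep the long reads for phasing.
2. Check that default, as not every lab sees this penalty. Thin a truth sample that the model never saw to your depths, then call each platform individually and both jointly.
3. Score SNPs and indels apart, overall and within homopolymers, tandem repeats and duplications. Divide joint 1 − F1 by the better single platform's 1 − F1, and change course only for a ratio under one in the classes you will count.
4. Annotate the chosen calls and run your burden test.

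If duplicated genes are a priority, consider raising Nanopore coverage to about 30× and validating joint calls there separately.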